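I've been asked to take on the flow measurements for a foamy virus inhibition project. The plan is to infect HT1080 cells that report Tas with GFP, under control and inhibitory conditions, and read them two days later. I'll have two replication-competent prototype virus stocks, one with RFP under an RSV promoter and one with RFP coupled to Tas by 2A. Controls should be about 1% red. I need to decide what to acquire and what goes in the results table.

I should start with what red means for each stock. With 2A, a cell is red only if it makes Tas, so most red cells will be green. That suits counting active infections. The RSV stock lets me ask how often a marked cell shows Tas activity, and at two days I should expect only about 10%. One stopping rule based on high overlap would leave those tubes badly short.

First I'll do a small run with each stock at low multiplicity, adding raltegravir to 10 μM after 24 hours so that infection doesn't spread. I'll look on the second and fourth days. Poor overlap with RSV alone gives me my planning value. Poor overlap with both means I should deliver Tas separately to see whether the indicator works. Good overlap with both lets me acquire less, and a rise between readings means I must allow for delayed activation.

Next comes the arithmetic. With red fraction f and green share p, getting k double positives takes k/(f × p) cells. The relative standard error on p is roughly sqrt((1 − p)/k), so 100 events gives about 10%, which is enough for large effects. For the RSV control, that is 100/(0.01 × 0.1) = 100,000 cells.

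Each inhibited tube needs its own number. If I can't pilot it, I'll assume p = 0.01, which means a million cells, or three million with a threefold loss of red cells.

Finally, the table needs both RFP titer and green share. The same inhibition can appear as lost titer with the linked marker and mostly as lost share with RSV. RSV titer can also fall with integration unchanged, so I'll label it simply as RFP titer.

I'll set up both columns, provisionally budget three million cells per inhibited RSV tube, and schedule the small run first.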